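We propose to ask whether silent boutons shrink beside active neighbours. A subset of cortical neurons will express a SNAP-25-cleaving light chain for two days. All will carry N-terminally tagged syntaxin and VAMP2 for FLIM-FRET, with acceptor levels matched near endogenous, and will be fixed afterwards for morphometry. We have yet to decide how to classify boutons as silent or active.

Reviewers usually query variation in acceptor expression, but that is controlled.

My concern is that the handiest classifier, a FRET hotspot, records an intermediate state. Such signs can persist when the end result fails, rather as a thawed protein can give a reassuringly flat scattering trace while almost none remains soluble. Sorting by hotspots would put silent boutons in the active group and blur any size difference.

Cleaving SNAP-25 nearly eliminates post-fusion cis complexes and shaft FRET, but boutons keep about 16% syntaxin/VAMP2 binding, probably as binary complexes promoted by the active zone. That equals or somewhat exceeds the normal bouton-minus-shaft difference, so local contrast won't separate the groups. Classify by the adjacent shaft instead, expecting about 22% in active axons and near background in silenced ones. Confirm SNAP-25 loss after fixation, and validate a few assignments by stimulated dye uptake.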